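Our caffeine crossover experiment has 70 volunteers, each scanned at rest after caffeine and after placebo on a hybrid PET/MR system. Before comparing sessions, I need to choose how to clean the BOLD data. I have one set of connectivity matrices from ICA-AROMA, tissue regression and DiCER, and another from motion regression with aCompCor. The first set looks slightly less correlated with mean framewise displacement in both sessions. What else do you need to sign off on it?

Your preferred pipeline feeds a randomly initialized decomposition into DiCER, and you have seen only one outcome per scan. Another ICA start leaves different residuals, and DiCER magnifies the difference. Pooling volunteers does not cancel this, nor does pairing sessions, because each scan gets its own decomposition. The mean correlation between motion and connectivity (QC-FC) can move by roughly a tenth on identical data. Evidence across scanners and designs is thin, so measure that movement here.

First, lock the included scans, minimal preprocessing, atlas and DiCER options. Your aCompCor results are deterministic and can stay.

Next, produce about ten complete versions of the experiment. For each, rerun ICA-AROMA on every scan with a new logged seed, verifying that the components really change. Then redo tissue signal extraction and regression, DiCER, filtering and connectivity. Never merge the versions' matrices, as you would then be scoring another procedure.

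Within each version, compute QC-FC across volunteers separately for caffeine and placebo. Take both the signed mean over edges and the median absolute value, which cancellation cannot shrink. Report the average and extremes of each across versions. Divide the standard deviation across versions by the square root of their number, and add versions until this error is small compared with the apparent advantage.

Should aCompCor lie between the extremes, report that the winner varies by run. Also bootstrap volunteers, keeping their sessions and pipelines together, to put an interval on the run-averaged difference. Bootstrapping your present matrices alone would miss the ICA variation.

Before signing off, I would examine one through five DiCER iterations, checking preserved network structure and the Spearman correlation between QC-FC and distance in every version. More cleaning can worsen distance dependence and stability. Finally, estimate the caffeine contrast in each version and give its mean and range too.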